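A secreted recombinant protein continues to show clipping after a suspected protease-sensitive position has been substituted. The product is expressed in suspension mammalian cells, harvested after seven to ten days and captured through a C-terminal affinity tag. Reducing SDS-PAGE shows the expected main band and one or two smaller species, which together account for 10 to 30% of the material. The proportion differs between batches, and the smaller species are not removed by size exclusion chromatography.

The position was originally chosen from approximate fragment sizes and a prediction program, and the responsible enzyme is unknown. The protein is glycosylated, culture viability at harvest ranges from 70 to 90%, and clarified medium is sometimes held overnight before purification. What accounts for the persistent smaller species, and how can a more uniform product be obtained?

Most likely the protein is still being cut in the same exposed loop. Proteases often use neighbouring bonds, and glycans distort fragment sizes enough that the substitution may have missed the site. Clipped molecules retain the tag, and their pieces can stay associated through disulfides or folding, explaining the failure of size exclusion. Variable glycosylation is the main alternative.

1. Treat with PNGase F and blot for the tag. Bands that merge are N-glycoforms, while persistent smaller bands suggest clipping, although O-glycans remain.
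2. Compare fresh samples from days 4, 7 and 10, and hold clarified medium overnight with and without inhibitors. Increasing fragments implicate proteases in the medium. A constant fraction suggests cleavage during secretion, often by furin.
3. For the next batch, harvest above 90% viability, chill and capture the same day. Add AEBSF, leupeptin and, if the resin tolerates it, 2 to 5 mM EDTA.
4. Identify the new N-termini by Edman sequencing or deglycosylated intact mass before mutating again. Then replace several residues across the site or shorten the loop, and check activity.

If clipping persists, try shifting to about 32 °C or changing host line. Ion exchange or hydrophobic interaction chromatography may remove the remaining nicked material.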